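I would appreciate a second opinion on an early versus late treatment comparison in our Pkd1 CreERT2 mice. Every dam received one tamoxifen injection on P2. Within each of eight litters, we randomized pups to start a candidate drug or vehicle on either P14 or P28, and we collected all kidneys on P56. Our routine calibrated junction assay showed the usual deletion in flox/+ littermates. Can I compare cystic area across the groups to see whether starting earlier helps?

Yes, the ordinary comparison is appropriate. Age becomes a concern when groups receive tamoxifen through milk on different days. Measured kidney deletion can then fall much faster than body size would suggest, and a late group may look protected simply because fewer alleles were removed. Your pups were all induced on P2 and randomized within litters. Only the drug schedule differs, and it began well after induction, so there is no reason to expect systematically different starting deletion. You need no additional calibration by age.

Score the sections blind. Fit cystic area with treatment, starting day and their interaction, and include litter as a block, since litters can vary widely in severity. Check the residuals and transform the outcome if needed.

Report the drug versus vehicle difference for each schedule with its confidence interval. The interaction tests whether the benefit differs between schedules. Since all kidneys were collected on the same day, describe any advantage as the effect of starting earlier and treating for longer.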